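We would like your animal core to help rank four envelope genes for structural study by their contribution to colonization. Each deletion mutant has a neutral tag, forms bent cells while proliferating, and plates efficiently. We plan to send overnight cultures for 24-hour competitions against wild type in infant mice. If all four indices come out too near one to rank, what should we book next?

Before changing anything in the animals, we would vary how the material is kept beforehand. A biological preparation can retain a state long after the conditions behind it have gone. In primate retina, responses to faint flashes in darkness can read high after earlier illumination, probably because a suppressive circuit stays weakened.

Your cells would likewise bring stationary phase with them into the pups. If they have straightened by then, they may compete well despite a serious weakness during growth, and you could discard your best candidate.

An overnight dose can conceal a large colonization defect in such mutants, although how widely this holds is unknown. First image every strain during exponential growth and in stationary phase. Then book both phases side by side, starting with the mutants whose shapes change most, and always pairing them with wild type in the same phase. We will match viable doses and plate every input. Rank the genes only once you have both indices, each labelled with its inoculum phase.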